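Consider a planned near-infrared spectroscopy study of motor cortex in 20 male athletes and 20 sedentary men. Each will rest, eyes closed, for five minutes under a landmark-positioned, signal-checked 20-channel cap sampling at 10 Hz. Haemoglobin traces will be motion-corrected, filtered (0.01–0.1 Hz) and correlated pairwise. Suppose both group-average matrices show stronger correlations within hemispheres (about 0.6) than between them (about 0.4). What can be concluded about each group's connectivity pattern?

Your filter removes heartbeat and most breathing effects, but it keeps slow blood pressure and scalp blood flow fluctuations. These can raise correlations appreciably. Because they are largely shared across both sides of the head, though, they are more likely to inflate both values than to create the gap between them.

I'd also consider distance, since channels within a hemisphere are closer together and neighbours sample overlapping tissue. If roughly a third of within-hemisphere pairs are neighbours and the rest sat at 0.4, those neighbours would need correlations near 1.0 to bring the average to 0.6. Overlap probably contributes, but is unlikely to explain everything.

You can conclude, descriptively, that both athletes and sedentary men show positively correlated resting haemodynamics over motor cortex, with stronger functional connectivity within hemispheres than between them. The values are not pure measures of neural coupling, and the lower between-hemisphere average can still include strong links between matching left and right sites. The shared pattern doesn't establish a training effect or show that the groups are equivalent, which would need a direct comparison of participant-level values.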